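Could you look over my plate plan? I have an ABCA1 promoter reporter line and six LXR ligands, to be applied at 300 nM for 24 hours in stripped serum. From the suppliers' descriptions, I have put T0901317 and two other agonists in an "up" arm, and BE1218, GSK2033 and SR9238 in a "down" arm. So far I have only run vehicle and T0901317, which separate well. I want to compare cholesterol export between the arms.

First, measure each ligand's direction in your line and medium, and rebuild the arms from that. Run curves spanning 300 nM and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). At 300 nM, positives go up, negatives go down, and anything within replicate error of vehicle stays unassigned.

Your down arm could contain an inducer. Despite their shared scaffold and "inverse agonist" label, BE1218 can partially activate this promoter in astrocytoma cells while GSK2033 and SR9238 suppress it. Evidence is limited, so trust your curves, using LXRβ coactivator recruitment as support.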